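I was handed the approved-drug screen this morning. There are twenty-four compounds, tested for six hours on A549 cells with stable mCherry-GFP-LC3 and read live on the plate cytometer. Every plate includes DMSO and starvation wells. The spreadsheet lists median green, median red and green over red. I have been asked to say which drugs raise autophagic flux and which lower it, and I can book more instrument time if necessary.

Sorting by that last column could make me discard the best inducers. If a drug drives the reporter all the way through digestion, red may drop almost as much as green, leaving the quotient close to DMSO. I could also miss inhibitors that raise both colours, while favouring drugs that only increase delivery.

So I need a score for each colour. I also need A549 cells expressing mCherry-GFP without LC3, since drugs can shift fluorescence for unrelated reasons. That means rerunning the plates with both lines side by side.

Other groups do not all see early red loss, so I will begin with a starvation time course and look for an early point where both channels fall beyond noise.

Then I will divide every median by its own line's same-plate DMSO value, and divide the LC3 result by the control result to get R. I will plot formation, 1 − R(GFP), against degradation, 1 − R(mCherry), with cutoffs from DMSO scatter over three independent runs. Green loss nominates an inducer, accompanying red loss supports complete flux, and negative scores flag inhibitors. Hits will get a dose series and LC3 blots with and without bafilomycin.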